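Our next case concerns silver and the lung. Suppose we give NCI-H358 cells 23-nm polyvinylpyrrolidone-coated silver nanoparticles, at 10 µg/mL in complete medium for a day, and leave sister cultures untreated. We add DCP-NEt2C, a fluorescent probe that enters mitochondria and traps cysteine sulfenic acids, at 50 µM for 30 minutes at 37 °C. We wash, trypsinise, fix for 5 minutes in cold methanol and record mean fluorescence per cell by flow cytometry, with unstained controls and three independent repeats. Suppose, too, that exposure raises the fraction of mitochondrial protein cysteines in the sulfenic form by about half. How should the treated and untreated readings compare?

The cytometer will report the coumarin fluorescence left in each cell after fixation. The probe bonds covalently to sulfenic acids, while methanol precipitates the labelled proteins and extracts much of the free dye. The signal should therefore mainly reflect trapping in the living cells, and any oxidation during trypsinisation comes after the probe has been washed away.

Could silver change the reading without changing sulfenylation? Particles of this size absorb near 400 nm, close to the probe's excitation, but absorption across one cell should be slight. Direct quenching requires separations of nanometres, and the particles lie mostly in endosomes and lysosomes, away from mitochondrial proteins. They will probably raise side scatter, but filters largely reject that light, and unstained silver-treated cells will reveal any leakage.

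Silver could also alter probe delivery by damaging mitochondria. To erase a 50% increase, however, effective labelling would have to fall by a third. That would require both substantial damage and strongly potential-dependent uptake, neither of which is established here. Without extra sulfenylation, I would expect similar or slightly lower readings in treated cells.

The treated cells should therefore be brighter, by up to about 1.5-fold after subtracting each group's own unstained background, assuming similar mitochondrial content. Residual free probe and labelling outside mitochondria will probably pull the ratio somewhat below that. If a quarter of the control signal were unresponsive, for example, you would see about 1.4-fold.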